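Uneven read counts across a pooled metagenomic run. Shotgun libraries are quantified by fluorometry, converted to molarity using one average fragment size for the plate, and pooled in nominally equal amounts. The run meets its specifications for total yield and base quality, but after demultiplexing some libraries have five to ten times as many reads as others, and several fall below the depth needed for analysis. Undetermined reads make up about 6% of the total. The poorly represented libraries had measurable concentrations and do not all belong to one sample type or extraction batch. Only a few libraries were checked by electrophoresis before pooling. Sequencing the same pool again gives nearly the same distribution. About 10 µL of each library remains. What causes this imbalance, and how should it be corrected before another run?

The likeliest cause is unequal pooling of sequenceable molecules. Fluorometry also counts DNA lacking two functional adapters, and one average size misstates molarity wherever fragment lengths differ. Short fragments also cluster more efficiently. The repeat run confirms that the imbalance lies in the pool or its indexing.

Three checks separate the causes:

- Compare a few high and low libraries by adapter-specific qPCR, using 1 µL diluted 1:10,000. Low qPCR values despite normal fluorometry indicate poor library conversion.
- Run 1 µL of each on a TapeStation or Bioanalyzer. Long libraries need more volume, while adapter dimers need a 0.8× bead cleanup.
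- Compare the commonest undetermined indexes with the sample sheet. Although 6% is ordinary, it could hide several libraries, recoverable by demultiplexing again.

Then re-pool using the observed read counts, which capture all these differences in sequencing efficiency. Multiply each original volume by target reads divided by observed reads. If the runs will be combined, use each library's remaining shortfall as its target. Requantify anything cleaned up, and dilute strong libraries so that transfers are at least 2 µL, since tiny volumes add error.

Check the balance with a shallow run if possible. Libraries with too little material can be rescued with four to six PCR cycles, at some cost in duplicates and bias, or remade from extract.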